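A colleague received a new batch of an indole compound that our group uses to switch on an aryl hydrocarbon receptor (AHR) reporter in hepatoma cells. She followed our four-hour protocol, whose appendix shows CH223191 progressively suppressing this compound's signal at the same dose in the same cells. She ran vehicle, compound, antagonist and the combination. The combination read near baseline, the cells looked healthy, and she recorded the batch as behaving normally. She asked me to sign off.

Review: I agree with her. Antagonist excess can mislead with an uncalibrated agonist. For instance, 100 nM SU5416 largely escapes 10 µM CH223191 in short hepatoma assays despite needing AHR, so its dependence must be tested genetically. Labs report mixed results on that, so check it beside TCDD if you use it. Here, the appendix already shows that this indole is sensitive under her exact conditions. She should record (combination − antagonist alone) / (agonist alone − vehicle), and the batch can go into use.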